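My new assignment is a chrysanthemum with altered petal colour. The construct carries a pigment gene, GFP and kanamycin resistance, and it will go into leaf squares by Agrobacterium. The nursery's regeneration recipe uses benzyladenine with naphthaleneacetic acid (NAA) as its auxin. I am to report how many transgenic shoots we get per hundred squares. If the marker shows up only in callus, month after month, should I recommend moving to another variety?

Dropping the variety would be premature. I'd have living transformed tissue, and I would have offered it only one auxin, in a recipe meant for ordinary leaves.

What about a ladder of NAA doses? That still leaves the auxin's identity untested. In leaf explants of Podarok Magaracha grapevine, identity matters. A medium with indole-3-butyric acid regenerates untransformed tissue well but gives just marker-positive callus after inoculation and kanamycin, and a higher dose is no cure. About 0.4 mg/L indole-3-acetic acid (IAA) in its place brings the odd transgenic shoot. I have another species and another starting auxin, so for me IAA is only a candidate.

The test needs one inoculation, shared between the nursery recipe and a copy with NAA swapped for 0.4 mg/L IAA. Both get the same antibiotics and light. I'll tally independent fluorescent shoots per square, starting with several hundred squares on each, because yields are likely to be low and a pair of zeros would be inconclusive.

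My recommendation will be to keep the variety while we run that test.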